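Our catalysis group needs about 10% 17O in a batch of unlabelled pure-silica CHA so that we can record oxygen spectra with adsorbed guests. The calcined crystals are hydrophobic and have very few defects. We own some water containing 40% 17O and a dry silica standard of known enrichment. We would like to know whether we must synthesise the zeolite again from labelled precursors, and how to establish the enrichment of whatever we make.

The route follows from what happens when this powder meets liquid water. Resynthesis looks necessary if hydrophobicity is taken to confine exchange to the surface. However, small amounts of water enter without filling the pores, and framework bonds break and re-form at room temperature, even where no silanols can be detected.

Let the framework start at isotope fraction x0, and let excess water have fraction xw. After a fraction f of the oxygen is replaced, the retained part contributes (1 − f)x0 and the new part contributes f·xw. Adding these gives x, and rearranging gives

f = (x − x0)/(xw − x0).

Natural 17O is negligible here, so x ≈ 0.40f, and the target requires f ≈ 0.25.

First, choose the agitation. For CHA, expect a week of stirring to replace somewhat under half the oxygen, giving perhaps 15–20% enrichment. Shaking should give about half as much, borderline for your target, but creates considerably fewer silanols. These guides rest on few preparations, so try a small portion first. Do not assume that two weeks will double the uptake, since it can level off within about one.

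Second, agitate the powder in excess labelled water for seven days, recover it and dry it at 80 °C. Leftover enriched liquid would swamp the spectrum.

Third, record short-flip-angle 17O MAS spectra of product and standard under matching quantitative conditions. Since intensity I counts 17O nuclei, two silicas of masses m and m_std obey

x = x_std × (I/m)/(I_std/m_std).

Allow several percentage points of uncertainty, and recalibrate the standard if it has ever been wet.

Fourth, confirm framework incorporation with triple-quantum MAS, which excludes mobile water. Check damage separately by diffraction and 29Si NMR, neither of which measures enrichment.

Finally, store the product dry. Setting xw near zero in the same balance shows that ordinary water would leave only about 1 − f of your new label.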